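A rule drawn up to recognise typical successes makes most of its mistakes on the untypical ones.

Cell biologists who count mammary progenitors by the visible structures they grow in gel overlook those that make tiny clones. Wells that look empty can yield colonies when their contents are replated in a second assay.

Maize geneticists tracing a mutation that restores pollen fertility may demand it in every fertile descendant. But some plants owe their fertility to new mutations elsewhere, so the demand can eliminate the right gene. In both fields, the error stays hidden until someone examines the rejects.

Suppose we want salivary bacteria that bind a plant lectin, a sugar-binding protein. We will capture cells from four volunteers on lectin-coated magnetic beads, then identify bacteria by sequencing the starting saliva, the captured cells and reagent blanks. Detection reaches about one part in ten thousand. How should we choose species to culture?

The customary shortlist has its own entrance requirement: detection in the starting sample. Like the tiny clone, a scarce binder fails by being inconspicuous. Like the exceptional plant, a stray skin bacterium has a different history, which calls for a separate test. Fluorescence sorting can recover real binders undetected in the input. Beads may do likewise, leaving the shortlist incomplete.

To find out, keep two lists. Calculate enrichment only for species measured reliably in saliva. List separately, without scores, those undetected there but captured from every volunteer, and demote any found at similar levels in blanks. Grow candidates from both lists in pure culture, including apparent skin or environmental strays, since doubtful origin doesn't settle binding. Accept those whose lectin staining falls when a competing sugar is added.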